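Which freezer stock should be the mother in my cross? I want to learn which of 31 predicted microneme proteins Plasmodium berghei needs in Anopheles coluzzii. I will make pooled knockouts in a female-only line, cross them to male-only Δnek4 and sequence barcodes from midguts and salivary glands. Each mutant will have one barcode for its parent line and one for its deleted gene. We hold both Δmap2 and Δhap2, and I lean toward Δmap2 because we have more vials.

Best answer: Thaw Δhap2. In this cross and mosquito, the Δmap2 barcode looks steady in mouse blood, then falls below its expected half of reads and scatters widely in oocysts and gland sporozoites. Δhap2 gives a working screen, although it misses genes rescued by the male's intact copy after fertilization.

Start with a small replicated feed. Divide parent-line barcode reads by all barcode reads in day 12 midguts and day 21 glands, and count oocysts in a few midguts. Scale up once oocysts are plentiful and that fraction stays near 50%.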